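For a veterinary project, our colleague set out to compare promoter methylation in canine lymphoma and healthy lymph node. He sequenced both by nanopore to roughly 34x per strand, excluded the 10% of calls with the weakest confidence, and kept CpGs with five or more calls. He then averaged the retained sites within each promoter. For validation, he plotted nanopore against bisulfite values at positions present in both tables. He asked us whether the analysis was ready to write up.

It needs an account of the missing sites first. His depth would be ample if calls failed at random, but failures tend to recur at the same positions. With comparable human data, it is prudent to expect about a tenth of island sites to disappear. They appear to be mainly unmethylated, which could raise his promoter averages. His plot cannot reveal this, because it includes only survivors. The evidence is limited and may not transfer to dogs or his caller version, so he should measure the loss as follows.

1. Fix one confidence threshold genome-wide. In each sample, record total calls N and passing calls V per site, handling strands as in the final comparison.
2. Calculate count(N ≥ 5 and V < 5) divided by all sites in each context, and report N < 5 separately. Cover islands, GC-content bins, and CpG-rich and CpG-poor promoters, split at an observed-to-expected CpG ratio of 0.6. This is the most important step, since a genome-wide figure dilutes promoter losses.
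3. Work out power to detect tumor differences from the actual distribution of V in the promoters of interest. Random thinning is an acceptable shortcut only if per-site failures look binomial.
4. Flag retained sites where (N − V)/N exceeds the overall discard fraction, here 0.10. Many will cross that line by chance, but the group can be less accurate, so repeat the comparison without them.
5. Return to the full bisulfite table and inspect lost, flagged and unflagged sites separately. Check whether lost sites are disproportionately unmethylated and whether flagged sites agree less well.
6. If the losses affect his conclusions, try a more permissive threshold or a different caller, and validate the recovered sites. He should not assume that switching off the filter is safe, and further sequencing may restore few positions.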